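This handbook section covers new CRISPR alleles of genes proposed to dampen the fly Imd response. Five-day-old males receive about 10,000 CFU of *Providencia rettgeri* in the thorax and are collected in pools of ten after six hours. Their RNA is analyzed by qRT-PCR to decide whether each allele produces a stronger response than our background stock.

A strongly induced transcript does not necessarily register excess signaling. Under these conditions, Diptericins can stay at infected wild-type levels when a negative regulator is gone.

1. Base the decision on *Attacin D*, because it depends solely on Imd here and can climb further. Diptericin need not agree.
2. Use *Defensin* only for clues about mechanism, because its shared Toll input can conceal loss of a Relish-only repressor such as Pickle.
3. Report 2^(−ΔΔCt), normalizing to a reference gene and then to infected background flies, since theirs is the response to exceed. Include unchallenged flies of every genotype to establish baselines.
4. Run a *pirk* mutant as a derepressed control, because this readout has not behaved alike in all labs. If it shows no excess, lower the dose or switch transcripts.
5. Revalidate whenever the stimulus changes, since a gene's pathway inputs can change too. Choose targets that lose induction in *Relish* mutants and keep it in *spätzle* mutants.
6. Rescue any phenotype to exclude background mutations.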